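Scoring stunting is meant to reveal which plants resist a fungus. Yet in Arabidopsis with Verticillium, the least stunted families can be the most colonised. Development speed probably links the two, since fast families tend both to keep their height and to harbour more fungus.

Fluorescence anisotropy detects protein through the slowed tumbling of a bound probe. Nucleic acids in cell extract also raise the reading, probably through viscosity, even with no target present. In both cases, a bystander shifts the score.

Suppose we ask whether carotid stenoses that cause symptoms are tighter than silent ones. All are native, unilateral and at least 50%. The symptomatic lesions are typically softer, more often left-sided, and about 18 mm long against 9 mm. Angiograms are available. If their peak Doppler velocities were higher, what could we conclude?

These groups differ in more than the property being inferred, and anything else that moves the score can counterfeit that property.

| Score | Read as | Bystander |
|---|---|---|
| Retained height | Resistance | Development speed |
| Anisotropy | Protein | Nucleic acids |
| Velocity | Tightness | Lesion length |

We could conclude only that the jets are faster. Calling the symptomatic lumens smaller might be wrong, because from about 7 mm, longer lesions can show higher velocities at equal area. This reverses what viscous drag suggests, has no established mechanism, and is not seen by every laboratory.

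Unlike nucleic acids, length cannot be removed, so measure it across the whole narrowing. Obtain areas by angiographic densitometry, and check whether velocity follows length divided by area better than area alone. Claim greater tightness only if the areas differ, or the velocity gap persists at matched lengths.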